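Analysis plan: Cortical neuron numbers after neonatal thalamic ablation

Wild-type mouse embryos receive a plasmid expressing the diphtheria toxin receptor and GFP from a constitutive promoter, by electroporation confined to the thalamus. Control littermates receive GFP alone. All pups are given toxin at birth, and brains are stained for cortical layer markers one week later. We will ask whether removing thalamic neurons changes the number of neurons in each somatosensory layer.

Hidden direct killing is a concern when a Cre driver activates an inherited receptor allele, because populations labeled at dosing can look negative by the endpoint. Here the receptor gene is delivered only to the thalamus, so cortical neurons remain toxin-resistant. A dosing-age Cre map and daily search for unintended death are unnecessary.

We will confirm the thalamic lesion, count each layer in fixed-width strips, and report 100 × ablated count / control count, with animals as replicates. Cortical deficits will be interpreted as consequences of thalamic ablation.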